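A brain immune cell can be labelled mutant for a variant that its lineage should not carry. This happens when nuclei are genotyped from amplified transcripts and every well-supported molecule is accepted, possibly because copying and barcode errors create spurious ones. Stricter calling demands corroboration from separate sequencing data.

Mutation counts in tumour mitochondria can also run high. Among variants seen in a few percent of reads are unexplained artifacts, on which two programs may agree because they examine the same reads. In each case, abundant normal material yields false rarities, and agreement within one source of evidence does not expose them.

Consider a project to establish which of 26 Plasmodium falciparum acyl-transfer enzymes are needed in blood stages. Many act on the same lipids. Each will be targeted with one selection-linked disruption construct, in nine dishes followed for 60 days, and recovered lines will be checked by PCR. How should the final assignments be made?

The normal material is now the set of dispensable genes, and the false rarity is one that refuses disruption. Nine dishes sharing a construct resemble two programs sharing reads, since any underlying defect is common to all. About one dispensable gene in six fails, by an estimate resting on a single family. With two truly essential enzymes, we would expect six failures and overstate the number threefold.

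Unlike doubtful reads, these failures cannot be sorted by stricter filtering. Assign "dispensable in vitro" to verified disruptions that proliferate, and "undetermined" to every failure. Where no verified knockout exists elsewhere, remove the catalytic region with DiCre, confirm excision and, where detectable, protein loss, and measure about four cycles against mock-treated controls. Assign "essential" only if that inactivation ends proliferation.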